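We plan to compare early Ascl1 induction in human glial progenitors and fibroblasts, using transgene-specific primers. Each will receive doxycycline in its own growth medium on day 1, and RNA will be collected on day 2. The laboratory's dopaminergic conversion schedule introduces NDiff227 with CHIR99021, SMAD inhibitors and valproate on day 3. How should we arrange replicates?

Native Ascl1 might seem a source of confusion, but the primers exclude it.

Two unlike materials on one schedule suggest a subtler bias, because a common treatment can favour either. In grid-cell research, merely changing which time points are analysed can reverse the ranking of recordings and simulations. Likewise, this conversion medium greatly understates the dopaminergic yield of glia, which do better in B27/Neurobasal without the cocktail. Replication would only repeat such an error.

The bias requires exposure, however, and these cells are harvested a day before that medium arrives. Ordinary replication is therefore appropriate, with no additional conversion-medium groups. Begin with at least three independent transductions per cell type, each with an uninduced control. Run both types side by side, average technical replicates, and treat each transduction as one observation.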